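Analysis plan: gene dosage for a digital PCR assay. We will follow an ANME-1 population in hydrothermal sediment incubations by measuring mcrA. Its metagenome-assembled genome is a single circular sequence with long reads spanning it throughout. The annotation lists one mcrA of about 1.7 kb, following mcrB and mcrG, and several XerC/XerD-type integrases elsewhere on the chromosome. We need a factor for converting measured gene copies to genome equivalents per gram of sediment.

Gene lists come from running a gene caller on assembled DNA, so they can omit genes interrupted by contig ends. In fragmented ANME-1 assemblies, this can hide the operon mcrA and leave only an isolated, integrase-flanked copy of about 1.4 kb annotated. Counting then requires searching the raw sequence beyond mcrG.

This genome is closed, and its operon mcrA is whole. There is no contig break to conceal a remnant, and integrases elsewhere do not imply a duplicate. We will use one copy per genome.

1. Run the routine primer and probe specificity check against the genome and the other community sequences.
2. Measure replicate extracts alongside extraction blanks and no-template controls.
3. Calculate copies per gram as copies per microliter of undiluted extract, multiplied by extract volume in microliters, divided by grams of sediment extracted.
4. Report that value directly as genome equivalents per gram, with the variation among replicates.

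We will state whether sediment mass is wet or dry and note that the values are uncorrected for extraction losses.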